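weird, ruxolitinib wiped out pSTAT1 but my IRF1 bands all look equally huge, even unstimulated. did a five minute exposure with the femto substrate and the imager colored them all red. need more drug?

No, don't add drug yet. Red means the detector is saturated, so the bands look equal whatever their real levels, and losing pSTAT1 says the ruxolitinib is working.

Reimage the same membrane with a series from about 1 to 30 seconds and use an exposure with no red pixels. If it still saturates, rinse in TBST and switch to standard ECL. Next time, dilute the secondary further or load 10 to 15 µg if needed.

If the unstimulated lane still matches the stimulated one, suspect a nonspecific band. IRF1 runs around 45 to 50 kDa and should rise clearly after 2 to 4 hours of interferon gamma. If it's induced but ruxolitinib doesn't lower it, make sure the drug goes on 30 to 60 minutes before stimulation and stays in.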